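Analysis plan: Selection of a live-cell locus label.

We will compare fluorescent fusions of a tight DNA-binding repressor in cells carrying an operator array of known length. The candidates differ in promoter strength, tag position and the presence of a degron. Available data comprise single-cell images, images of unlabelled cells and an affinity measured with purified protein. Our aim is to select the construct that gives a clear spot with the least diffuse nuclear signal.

We will estimate a separate binding curve for every protein variant. A shared curve based on the purified protein's affinity would assume that free concentration alone sets occupancy. Degradation can also clear bound molecules, making Kd,app = (koff + kdeg)/kon, where koff, kdeg and kon are the rate constants for dissociation, degradation and association. The penalty is greatest for slow dissociation and becomes small at saturation.

Our default will therefore be stable protein under a weak promoter. We will favour tags distant from the DNA-binding domain and, for LacI, symmetric operators. Nucleosome exclusion will have low priority because its benefit is modest.

1. We will cover a broad expression range with fixed imaging settings and correct for autofluorescence using unlabelled cells.
2. For every cell, we will integrate the spot after background subtraction and the signal in a nuclear ring around it.
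3. We will locate the plateau in spot intensity and equate it to N molecules, assuming two per operator.
4. We will obtain molar free concentration from C = N × (ring intensity/plateau intensity)/(ring area × depth of field × Avogadro's number), converting the volume to litres.
5. We will fit spot/plateau = Cⁿ/(Kd,appⁿ + Cⁿ) with n free. Variants saturated in all cells will receive only an upper bound.
6. We will select the lowest expression that approaches saturation.

Calibration checks will test whether the plateau is proportional to array length and whether concentrations match tagged standards of known abundance. Unfilled operators at the plateau would bias Kd,app upward.

We will also report the stable-to-degron brightness ratio at matched background. It could exceed tenfold below saturation, although that expectation rests on one degron on LacI in yeast. Since a degron may interfere with binding directly, we will not infer the ratio from half-life. Dim candidates will be redesigned, because longer exposure also collects more background.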